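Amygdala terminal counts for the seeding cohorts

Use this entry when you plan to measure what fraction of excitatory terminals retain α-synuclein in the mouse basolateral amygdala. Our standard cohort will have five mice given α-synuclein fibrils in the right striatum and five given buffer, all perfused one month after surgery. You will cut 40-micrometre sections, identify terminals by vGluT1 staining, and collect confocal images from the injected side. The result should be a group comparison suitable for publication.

1. Stain for α-synuclein with both Syn1 and Syn9027. In mouse basolateral amygdala a month after striatal seeding, Syn1 marks about a quarter of vGluT1 terminals, whereas Syn9027, which binds a different site, marks about three quarters. Mean intensity falls by roughly a third with either. Syn1 alone would make most terminals look empty when most still stain, and which count is closer to reality remains undecided.

2. Start with a few mice from each group. Process adjacent sections in one run, each with vGluT1 and one of the antibodies, so that batch differences do not enter the comparison. Add negative controls, ideally knockout tissue, to show nonspecific signal.

3. Choose terminals with only vGluT1 displayed, so that dim ones are not overlooked. Count their density, because losing terminals is different from losing staining. Expect density to be unchanged in this model.

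4. Outline 20 terminals per image and record their background-subtracted α-synuclein intensity. Keep these values, since a positive or negative score discards most of the information.

5. Score positives using one cutoff per antibody for both groups. Average within each mouse, because the mouse is the replicate. Calculate percent intensity loss as 100 × (1 − seeded mean / buffer mean).

6. Divide every terminal's intensity by its antibody's buffer mean to put the stains on a common scale. Compare the distributions at several identical cutoffs above background. If the gap closes, it comes from scoring, and you should lead with intensity.

7. If the gap remains, try antigen retrieval, which can uncover hidden binding sites but is an unproven remedy for this discrepancy. Treat both groups, because only a greater Syn1 recovery in seeded tissue points to masking. Any other result leaves the cause open.

8. For the full cohort, report intensity and positive fraction for each antibody, with the cutoffs used. Never label terminals empty from one stain.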